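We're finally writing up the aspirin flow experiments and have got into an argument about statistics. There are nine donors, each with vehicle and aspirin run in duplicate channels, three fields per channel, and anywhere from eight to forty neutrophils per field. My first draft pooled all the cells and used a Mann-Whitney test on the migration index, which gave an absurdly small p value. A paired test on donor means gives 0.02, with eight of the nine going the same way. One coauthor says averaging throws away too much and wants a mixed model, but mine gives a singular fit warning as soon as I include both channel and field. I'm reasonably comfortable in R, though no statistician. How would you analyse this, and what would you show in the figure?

I'd report the paired test on donor means. You have nine independent donors, and pooling treats hundreds of related cells as independent, hence the absurd p value. Averaging loses little, because precision depends mostly on how much the aspirin effect varies between donors. Average cells within fields, fields within channels, then the duplicates, and give the mean paired difference with its 95% confidence interval.

The singular fit usually means a variance component is estimated at zero. First check that channels and fields have unique IDs, so that "channel 1" isn't shared across donors. Then, using lmerTest, try lmer(index ~ treatment + (1|donor) + (1|donor:treatment) + (1|channel_id)). Omitting field is reasonable if its variance was zero, but keep donor:treatment, which lets the effect vary between people. Expect a similar answer, and offer it to your coauthor as a sensitivity analysis. If p collapses, check the degrees of freedom for treatment, which should be near eight rather than in the hundreds.

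For the figure, plot the nine pairs of donor means joined by lines, with the differences and their confidence interval alongside. Individual cells can sit faintly behind, coloured by donor, as in a SuperPlot. State in the legend that n is nine donors, give the cell counts, and mention that eight of nine changed in the same direction.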